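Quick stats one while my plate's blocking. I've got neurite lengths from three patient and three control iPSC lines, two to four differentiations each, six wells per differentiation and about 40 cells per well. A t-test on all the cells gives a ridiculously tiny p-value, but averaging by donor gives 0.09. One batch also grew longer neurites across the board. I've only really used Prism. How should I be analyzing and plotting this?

The donor-level result is the one to trust. Cells from one line aren't independent, so your n is three per group, and 0.09 means inconclusive rather than no effect. Here's what I'd do in Prism.

1. Log-transform the lengths if they're skewed, then average cells within each well and wells within each differentiation.
2. Enter those differentiation means in a Nested table, with one subcolumn per donor, and run a nested t-test.
3. Keep the long-neurite batch. If patients and controls ran together in each batch, you can first subtract the batch mean from the log values, provided the groups were equally represented. If a batch held only one group, this would erase real differences too.
4. Make a SuperPlot, with differentiation means as small points shaped by batch and the six donor means as large points. Report the effect size and 95% confidence interval.

For publication, especially with unbalanced batches, a mixed model in R is better. With lmerTest and one row per line per batch, use log_length ~ group + batch + (1|donor), treating batch as a factor. It's a quick job for a statistician.

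If you need more power, add donors or isogenic corrected pairs, since more cells will barely help. Run both groups together in every future batch.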